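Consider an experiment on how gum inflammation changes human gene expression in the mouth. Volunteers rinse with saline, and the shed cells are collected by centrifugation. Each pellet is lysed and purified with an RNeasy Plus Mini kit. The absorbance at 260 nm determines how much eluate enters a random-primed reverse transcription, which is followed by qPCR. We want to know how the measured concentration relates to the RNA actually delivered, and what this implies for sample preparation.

Let R be the RNA concentration and D the DNA concentration, expressed as RNA-equivalent absorbance. The instrument reports R + D, so a nominal input M delivers only M × R/(R + D).

Now divide the pellet's bacterial DNA into a released fraction f and an enclosed fraction 1 − f. The gDNA eliminator captures only released DNA. If surviving bacteria account for the carryover, as seems likely, D scales with 1 − f. Shredder columns barely change f, while repeated DNase digestion lowers D at the cost of damaging R.

It follows that we should raise f before the column. Vortex about one million cells for 5 minutes in 350–600 µL of RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute, apply the supernatant to the eliminator, and purify the flow-through without DNase. Note that R still includes bacterial RNA.

Support comes only from limited sputum work. For oral rinses, compare split samples with and without beads by universal bacterial PCR, omitting reverse transcription and including a no-template control.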